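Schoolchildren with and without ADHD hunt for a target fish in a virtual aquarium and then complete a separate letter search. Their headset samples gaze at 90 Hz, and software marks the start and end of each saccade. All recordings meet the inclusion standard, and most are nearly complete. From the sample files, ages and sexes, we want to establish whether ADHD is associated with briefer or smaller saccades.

Put each child's percentage of invalid samples into the group model as a continuous covariate. The reason follows from how saccades are recorded.

Samples arrive about every 11 ms, so a 55 ms saccade rests on five of them. If each fails independently with small probability q, a saccade of n samples is damaged with probability 1 − (1 − q)^n, or roughly nq. At 1% loss, about one in twenty such saccades is touched, and more if failures concentrate around eye movements. Longer saccades are more often truncated, split or discarded, which tends to lower the measured mean.

To first order, then, measured mean = true mean + b × loss. Subtracting one group from the other gives measured difference = true difference + b × difference in loss. An exclusion cutoff does not cancel that last term. Nor does it matter that ADHD restlessness may cause the loss, since the term remains measurement error.

Work through each task separately.

1. Calculate `percent_invalid` as 100 × invalid samples / all samples in the analyzed period. Compare groups by rank-sum test, and plot each outcome against it.
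2. Using one mean per child, fit `outcome ~ group + age + sex`.
3. Fit `outcome ~ group + age + sex + percent_invalid`. A participant random intercept is needed only for repeated rows.
4. Give both group estimates and the loss slope with confidence intervals, noting whether the estimate shrank or its interval merely widened.
5. Confirm that the groups overlap in loss, because adjustment cannot work otherwise. If a few children dominate, refit without them or use `log(1 + percent_invalid)`.

A difference that fails adjustment cannot be disentangled from tracking quality. It could still be real, as loss may follow symptom severity. The clipping mechanism has had little direct testing, so estimate b from your own recordings.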